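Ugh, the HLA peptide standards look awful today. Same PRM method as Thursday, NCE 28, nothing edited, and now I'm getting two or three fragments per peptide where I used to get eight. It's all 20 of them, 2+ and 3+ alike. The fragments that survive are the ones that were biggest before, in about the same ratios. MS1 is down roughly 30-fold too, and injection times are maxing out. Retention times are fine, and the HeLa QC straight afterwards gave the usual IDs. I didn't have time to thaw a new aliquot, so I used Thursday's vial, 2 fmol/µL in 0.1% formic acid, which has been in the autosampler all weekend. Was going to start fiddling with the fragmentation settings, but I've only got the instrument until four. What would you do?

Thaw a fresh aliquot and leave the fragmentation settings alone. Your peptides have most likely stuck to the vial, as happens readily at 2 fmol/µL in aqueous formic acid over a weekend. MS1 is down before any fragmentation occurs, and the unchanged ratios suggest the weaker fragments have simply dropped below detection. The normal HeLa run argues against a general instrument fault.

Here's how I'd use the time:

1. Dilute the fresh aliquot just before injection, into a low-bind vial, and run Thursday's method unchanged at the same load. If MS1 and the eight fragments return, you have your answer and can start the samples.
2. While that runs, look at the old vial. Too little liquid or a bubble at the bottom could cause a short injection, the next likeliest explanation. Greater losses among the late-eluting, hydrophobic peptides favour adsorption, whereas an even loss favours poor pickup. Oxidation wouldn't explain all 20.
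3. If the fresh standard is also weak, check the vial position, injection volume and needle depth, then spike it into your HeLa digest and run the PRM from the type of vial the QC uses. Recovery there points to adsorption or pickup.
4. If it's still weak, look at the HeLa intensities and injection times, since ID counts can hide some sensitivity loss. If those are down too, check the spray and emitter with the facility. If they're normal, remake the standard from concentrated stock.

Should no aliquot be available, try bringing the old vial to about 20 to 30% acetonitrile, vortexing, and diluting below 5% before injecting a larger volume. That may recover enough to check retention times, but don't quantify against it.

For next time, freeze single-use stocks at 1 pmol/µL or more and make the working dilution on the day. A carrier, such as 5 to 10 ng/µL of a digest checked for interference, helps it survive the queue.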